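A microbiologist would naturally assume that a large inoculum gives bacterial mutants the fairest chance to show whether they support mosquito development. But larvae eat bacteria, and a large meal probably replaces the nutrients that a mutant cannot provide. Defects visible at a small starting dose can vanish.

More generally, a deprivation experiment fails when some other part of the setup makes good the shortage.

**Exercise**

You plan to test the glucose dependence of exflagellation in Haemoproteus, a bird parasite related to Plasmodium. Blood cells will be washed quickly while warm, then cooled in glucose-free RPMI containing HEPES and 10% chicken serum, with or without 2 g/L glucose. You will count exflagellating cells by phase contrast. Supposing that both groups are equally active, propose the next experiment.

**Solution**

The deprived group still receives a nutrient-rich additive, which may cancel the deprivation. Chicken serum is the counterpart of the bacterial meal, and glucose is the nutrient it may replace. Equal activity could therefore hide a real dependence.

Dilute the serum, taking Plasmodium falciparum as a guide. In that species, serum-free medium gives erratic exflagellation despite ample glucose, apparently because a second component is lost. Human serum at 0.1% supports full activity with glucose and none without, since its roughly 5 µM glucose is well under the half-maximal 100 µM.

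Bird serum is usually richer in glucose, and this parasite's needs may differ. Measure the serum's glucose, then test 10%, 1%, 0.1% and zero serum in washes and final media, with and without glucose, using three independent samples. If external glucose is required, a suitable dilution should preserve full activity with it and abolish activity without it.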